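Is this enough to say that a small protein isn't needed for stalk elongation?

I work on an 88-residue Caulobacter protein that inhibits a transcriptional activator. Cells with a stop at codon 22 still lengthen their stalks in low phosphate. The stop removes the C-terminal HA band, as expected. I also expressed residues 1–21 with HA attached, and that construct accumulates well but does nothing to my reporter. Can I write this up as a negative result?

**Best answer:** You can write, "Truncation at codon 22 caused no detectable stalk defect in low phosphate. The residual peptide may be active, so we have not established whether the protein is required."

Your fragment control is the weak link. HA adds nine residues to 21, enough to interfere with how a peptide folds, binds or localizes. A peptide this size can apparently work as well as the whole protein yet fail once tagged. A strong band tells you only that the fusion accumulates, and the mutant's missing band says nothing about a product that ends before HA.

Here is how to settle it.

1. Write down everything the allele could produce, including the upstream peptide and proteins initiated at later in-frame starts.
2. Make a true null. You can remove all in-frame starts, delete the gene without damaging overlapping ones, or put a stop at codon 2 if nothing starts downstream. Mutating only the first start may leave a shorter protein.
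3. Run your reporter on wild type, the null, an empty control and **your exact stop allele with nothing fused to its peptide**. This is the decisive experiment. Do it side by side, with transcripts as alike as possible to limit RNA effects.
4. Normalize the signals and compute (null − mutant)/(null − wild type). Around zero supports loss of inhibition. Around one or higher means your mutant still inhibits.
5. Compare the HA fragment with the same construct lacking HA before relying on it. Switching to FLAG or tagging the N terminus will not answer the question.
6. Examine the null's stalks in low phosphate. If they elongate normally, you have your negative result for that condition. If only the null fails, see whether untagged residues 1–21 rescue it.

This warning rests on indirect evidence from a single protein, so your allele may well be null. A complete deletion avoids the concern because it leaves no peptide.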